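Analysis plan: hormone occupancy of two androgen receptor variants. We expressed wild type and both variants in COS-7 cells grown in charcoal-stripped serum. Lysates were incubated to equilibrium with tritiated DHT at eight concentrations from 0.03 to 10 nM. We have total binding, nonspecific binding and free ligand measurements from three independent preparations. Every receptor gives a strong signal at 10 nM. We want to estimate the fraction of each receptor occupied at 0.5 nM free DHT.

Binding a receptor and activating a promoter can require very different amounts of hormone. In transfected COS-7 cells, a natural PSA reporter can be almost silent at 1 nM DHT and strongly induced at 10 nM, although a tandem-element reporter responds at both. Affinity is therefore an unsafe guide to transcription. Laboratories differ on this pattern, so anyone adding a reporter experiment should check it by titration.

Our measurement is bound ligand, with no promoter between binding and signal. We will use the standard saturation analysis.

1. We will subtract nonspecific from total binding at each concentration.
2. For each preparation, we will fit specific binding = Bmax × c / (Kd + c), where c is free DHT, and inspect the residuals.
3. We will calculate occupancy as 0.5 / (Kd + 0.5), with Kd in nM.
4. We will report each receptor's mean occupancy and its uncertainty across preparations.

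The target concentration lies within the measured range, so these data are sufficient to answer the occupancy question.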